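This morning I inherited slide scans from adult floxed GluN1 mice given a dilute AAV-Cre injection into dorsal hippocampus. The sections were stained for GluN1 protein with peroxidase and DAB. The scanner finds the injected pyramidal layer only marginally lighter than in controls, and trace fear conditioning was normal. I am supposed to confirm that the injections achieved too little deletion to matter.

DAB is nonlinear too, and viral Cre deletes cell by cell. Untouched neurons could keep the layer brown and the learning normal even if something like half had lost their receptors. That size is uncertain, so I need to count. I will patch neurons from several injected mice and controls in magnesium-free solution with glycine and GABA blockers, scoring each synaptically active cell for slow currents that resist 20 µM NBQX and yield to 50 µM D-AP5. Until I have the negative fraction, my report will say that substantial mosaic deletion remains possible.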